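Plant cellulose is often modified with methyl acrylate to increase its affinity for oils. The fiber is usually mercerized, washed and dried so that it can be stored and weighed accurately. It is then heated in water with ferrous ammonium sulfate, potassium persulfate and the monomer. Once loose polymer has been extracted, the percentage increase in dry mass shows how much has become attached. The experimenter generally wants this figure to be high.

Success can depend on restoring the swelling lost during drying, which probably closes the fiber's pores. Used immediately, the cellulose may gain almost nothing. First stir 0.5 g in 100 mL of water for 24 hours at room temperature. Graft in the same water with equimolar iron and persulfate, under a condenser in a fume hood. Air is acceptable in this arrangement, so examine swelling before suspecting oxygen or radical scavenging by iron. The best soaking time is not established. For each new fiber, compare replicates with and without soaking, and prolong it until grafting plateaus.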